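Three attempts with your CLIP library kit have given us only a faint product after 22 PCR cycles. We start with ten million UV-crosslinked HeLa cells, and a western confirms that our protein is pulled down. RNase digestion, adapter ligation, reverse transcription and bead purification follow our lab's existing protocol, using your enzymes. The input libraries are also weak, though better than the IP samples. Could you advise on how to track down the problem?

Weak inputs suggest a shared step, most likely bead losses or a mismatch between your protocol and our enzymes. Check that your bead ratios retain short cDNA. On SPRI beads at 7.5% PEG, shorter strands need more isopropanol: roughly 41% final for 60 nt and 51% for 40 nt, which also retains more free adapter. Use the kit's buffers, adapters and incubation conditions.

To locate the loss, process a known RNA fragment with ligatable ends through both protocols. Check ligation by gel shift, and compare cDNA by qPCR before and after cleanup.

If that control works, check for RNase overdigestion with a tenfold dilution series, aiming for roughly 30 to 100 nt fragments. Also confirm that you dephosphorylate, since RNase I leaves ends that block 3' ligation.

If only the IP remains weak, optimise crosslinking, as a western doesn't demonstrate bound RNA. If the control fails with both protocols, send us the results and lot numbers.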